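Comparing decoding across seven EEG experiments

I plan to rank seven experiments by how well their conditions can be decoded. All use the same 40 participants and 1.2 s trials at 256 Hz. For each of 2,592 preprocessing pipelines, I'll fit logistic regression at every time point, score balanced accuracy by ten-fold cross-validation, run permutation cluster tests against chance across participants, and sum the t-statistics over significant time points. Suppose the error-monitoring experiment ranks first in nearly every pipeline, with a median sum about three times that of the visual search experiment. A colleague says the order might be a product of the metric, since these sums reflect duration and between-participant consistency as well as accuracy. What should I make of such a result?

A summed t-statistic is roughly the number of significant time points multiplied by their mean t, so the colleague is right about its ingredients. To reverse this order, however, visual search would have to be more accurately decodable yet lose threefold through brevity or variability. Its lateralised response is brief, but also small, at roughly one or two microvolts. Errors produce a negativity and a later positivity that are typically several times larger. Duration probably widens the gap, but amplitude points the same way.

Preprocessing also does more than remove noise. Filtering and baseline subtraction can spread condition differences through time, lengthening clusters. That could shuffle close neighbours, but an advantage created by particular settings should fade when those settings change, and this one survives nearly all of them.

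The result is best read as showing that error monitoring really is the most decodable of these experiments, largely regardless of preprocessing. The factor of three describes accumulated statistical evidence and does not mean three times the accuracy. Reporting peak balanced accuracy and cluster duration alongside the sums would make that clear, and would very likely leave error monitoring ahead of visual search.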